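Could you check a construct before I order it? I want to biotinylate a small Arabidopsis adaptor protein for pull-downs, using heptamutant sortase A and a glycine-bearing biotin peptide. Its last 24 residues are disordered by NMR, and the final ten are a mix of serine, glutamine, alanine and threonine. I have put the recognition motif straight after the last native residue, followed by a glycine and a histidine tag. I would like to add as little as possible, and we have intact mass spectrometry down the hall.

Order it as drawn. A disordered tail can still ligate slowly when aspartates and glutamates cluster in roughly the five positions before the motif, and in that case I would insert a glycine spacer. Your last ten residues contain neither. A motif crowded against a folded domain can also need a linker, but yours follows 24 disordered residues. Neither reason for lengthening the protein applies.

Keep the glycine after the motif, and run the ordinary small pilot at room temperature, with the biotin peptide at the concentration you intend for the full batch. Take a sample every 30 minutes for four hours.

Deconvolute each intact mass spectrum and divide the biotinylated protein's peak area by the summed areas of biotinylated, unreacted and hydrolyzed protein. Include solvent adducts with the species they came from. Use the time at which product levels off as the stopping time for your preparation.

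After purification, confirm that the labeled adaptor binds a known partner as the native protein does, and then go on to your pull-downs.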